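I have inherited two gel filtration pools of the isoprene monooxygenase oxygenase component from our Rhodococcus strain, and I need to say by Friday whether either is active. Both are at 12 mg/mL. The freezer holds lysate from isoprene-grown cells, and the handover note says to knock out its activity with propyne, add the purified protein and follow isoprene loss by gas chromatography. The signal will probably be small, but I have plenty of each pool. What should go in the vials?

The lysate contains only so much reductase, ferredoxin and coupling protein, and my oxygenase needs all three. Loading it heavily could therefore lower the total rate and make a good pool look dead. The likely explanation, though unproven, is that spare oxygenase ties up partners and fewer complete complexes form.

I will measure the lysate protein and put 3.3 mg in every 1 mL assay. At 0.1 mg per mg, my starting dose is 0.33 mg of oxygenase, or 27.5 µL. Just 2.5 times that could fail. The ratio has little evidence behind it and batches vary, so each pool gets a series of about 0.08, 0.17, 0.33 and 0.66 mg.

Before adding these, I will give the lysate 15 minutes under 1% propyne with 5 mM NADH and 5 mM DTT at pH 7, then exchange the headspace. My controls will be buffer, inhibited lysate alone, mock-treated lysate, and mock-treated lysate with 0.66 mg of each pool. If that addition slows working lysate, I will know the preparation inhibits at that dose.

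Next I will add about 200 ppmv isoprene, equilibrate at 30 °C, start with NADH and sample every 3 minutes for 15 minutes. Apparent specific activity is (rescued rate − inhibited rate) / mg of oxygenase added. I should use only doses where the rise is proportional, and mention that the value depends on partner supply.

If nothing comes back, I will go lower, or add purified ferredoxin and coupling protein equimolar with the oxygenase. The lysate stays as my reductase source, since a substitute might reduce ferredoxin without supporting turnover. Only then will I check for two irons per αβγ unit and look for the small γ subunit, which the earlier pool could lack.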